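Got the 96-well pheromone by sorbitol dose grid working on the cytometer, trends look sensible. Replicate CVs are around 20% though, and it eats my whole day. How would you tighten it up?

I'd stop the whole plate at once, since cells otherwise keep inducing while they wait to be read. Add cycloheximide to about 100 µg/mL with a multichannel, in the same order as the stimuli, then allow one to two hours in the dark for the fluorophores to mature. Compare an immediate read with one after a night at 4 °C. If they agree, you can batch plates and read the next day.

Next, prepare the grid as a 2x deep-well master plate, so setup is a single transfer onto an equal volume of cells. Reverse pipette the viscous sorbitol and mix thoroughly. Alpha factor sticks to plastic, so use low-binding plates or a little casein or BSA. Dilute cultures the night before to reach the same low OD by morning, particularly if the strain is BAR1.

Check the high-dose corner with a viability dye before adding cycloheximide. Sorbitol around 1 M with high pheromone can kill many cells, which skews medians and can pass for suppression. If yours are dying, gate them out by dye or try KCl up to 0.75 M, which tends to kill fewer and is easier to pipette.

For speed, use a plate sampler if available and collect about 5,000 to 10,000 singlets per well, which is plenty for a median. You can probably drop some plateau doses too.

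To see what's left, run one plate at a single mid-range condition. Drift with read order means timing, edge effects mean evaporation or temperature, and random scatter suggests pipetting. If that plate is tight, the variation is between days, so normalize to reference wells on every plate. Around 10% is a reasonable target.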